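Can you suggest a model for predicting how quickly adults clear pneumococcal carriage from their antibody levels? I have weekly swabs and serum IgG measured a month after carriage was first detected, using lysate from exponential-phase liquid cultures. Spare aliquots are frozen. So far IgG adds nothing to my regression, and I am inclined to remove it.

Remeasure IgG before removing it. Colonizing pneumococci grow as biofilms, and the antibodies they induce tend to bind broth lysate weakly, so your predictor may miss real differences between people. Confirm with crystal violet that your coating strain forms good biofilms. Lyse its 24-hour biofilm and mid-log cells identically, coat each at 2 µg/mL, and test all aliquots and negative controls on both. Then fit a time-to-clearance model from the serum date with each readout, and report both. Human evidence is limited, and stronger binding need not predict clearance.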